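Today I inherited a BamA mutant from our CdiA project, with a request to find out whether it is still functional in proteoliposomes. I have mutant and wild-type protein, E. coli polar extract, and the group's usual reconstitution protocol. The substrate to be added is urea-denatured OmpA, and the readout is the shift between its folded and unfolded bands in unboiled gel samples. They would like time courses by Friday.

The link to CdiA makes me pause over the lipid. When the readout is CdiA insertion and self-cleavage, extract is a bad choice, because CdiA apparently inserts itself after docking and needs a suitable bilayer, preferably DMPC. Evidence that BamA can fold barrels in a given lipid does not carry over to that reaction.

My substrate is OmpA, though. I am measuring BamA-catalysed barrel folding itself, which polar extract supports. Extract also keeps unassisted folding low, while thin PC bilayers would let more OmpA fold unaided and blur the comparison. The usual protocol is right.

I will reconstitute mutant and wild type side by side in extract, prepare empty vesicles too, and check that BamA recovery is similar. Then I will dilute OmpA out of urea into each, stop aliquots in SDS sample buffer, and run them unboiled. Plotting folded/(folded + unfolded) against time will let me compare the two proteins above the empty-vesicle background. My conclusion will cover folding activity only.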